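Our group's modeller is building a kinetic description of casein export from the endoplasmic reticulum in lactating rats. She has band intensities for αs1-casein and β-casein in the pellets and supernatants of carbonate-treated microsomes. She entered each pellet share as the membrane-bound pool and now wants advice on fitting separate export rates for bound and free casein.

Those pellet signals arise from bound casein plus luminal casein that carbonate failed to extract, so her rates would rest on inflated pools. Flotation would carry some residue along too. Before fitting, she should remeasure using 0.1% saponin in micelle-dissociating buffer: 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT and 0.3% Tween 20. After 30 minutes at 4°C and an hour at 110,000 g, expect roughly a fifth or slightly less of αs1-casein to pellet, with essentially no β-casein. The improvement is only qualitatively established, so she should confirm that soluble protein disulfide isomerase leaves the pellet.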